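Dear colleague,

Give a frog oocyte making BK potassium channels equal amounts of RNA for two accessory subunits, human β2 and mouse β3a, and you will barely find β3a's signature in the current. Yet β3a works well when β2 is left out. The reason for β2's advantage is unknown, but evidently a molecule's showing in a mixture can understate its abilities.

That brings me to your plan.

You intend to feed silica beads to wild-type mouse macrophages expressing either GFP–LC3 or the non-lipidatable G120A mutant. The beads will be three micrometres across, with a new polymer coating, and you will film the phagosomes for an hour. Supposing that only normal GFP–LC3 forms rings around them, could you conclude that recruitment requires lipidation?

You too would be judging one form of a protein in a mixture, although you only added one. When two forms seek limited places, the favoured one can hide the other entirely. Your mutant stands where β3a does, and the macrophage's own lipidated LC3 may be your β2. You could mistake a preference for a necessity. I would claim only that G120A was not recruited in cells containing endogenous lipidated LC3.

In HeLa cells, G120A can stay diffuse under a stimulus that recruits it once ATG5 is knocked out, possibly because its competitor is gone. For macrophages this is only a suspicion. You have no injection ratio to adjust, so obtain ATG5-deficient macrophages and verify that they lack LC3-II after chloroquine. Test both reporters in these and matched controls, with and without beads. Rings from both reporters in the knockout would show that lipidation is dispensable. If only normal GFP–LC3 in control cells responds, and the knockouts still form phagosomes, you will have support for a requirement.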